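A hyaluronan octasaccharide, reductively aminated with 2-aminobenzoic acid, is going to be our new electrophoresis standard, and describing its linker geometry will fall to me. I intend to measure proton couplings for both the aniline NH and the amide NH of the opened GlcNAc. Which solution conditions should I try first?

I should start at pH 9.4 and 5 °C, in 95% H2O/5% D2O. For the tetrasaccharide with this label, that beats the customary pH 6 for restraints from both protons, although general exchange rates predict a lost amide. A longer chain isn't guaranteed to behave alike, so I'll compare 1D spectra at pH 6, 8 and 10, without presaturation, looking for resolved splittings on both signals. Unless another value does better, I'll measure at 9.4, and add restraints from pH 6 once the nonexchangeable shifts prove to match.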